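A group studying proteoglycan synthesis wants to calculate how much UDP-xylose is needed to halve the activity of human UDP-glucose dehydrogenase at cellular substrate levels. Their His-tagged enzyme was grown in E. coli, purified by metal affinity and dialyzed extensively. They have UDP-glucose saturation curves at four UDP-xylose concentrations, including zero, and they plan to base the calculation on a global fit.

Repeat the curves with enzyme washed on the affinity column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Omit glycerol, continue until the 260 nm peak has passed, then elute and dialyze.

The reason follows from the competitive relation, apparent Km = Km(1 + [I]/Ki). It assumes that adding no inhibitor gives uninhibited enzyme. However, E. coli loads most subunits with UDP-4-keto-xylose, a UDP-xylose mimic that stabilizes the inactive hexamer and stays through dialysis and gel filtration. The reference curve thus already has a lag and an inflated Km, and that error passes into any calculation built on it.

To establish a true zero, check that a boiled, centrifuged aliquot leaves essentially no A262 in solution. The lag should be absent, and it should return after five minutes with 1 µM UDP-xylose.

Now fit v = Vmax[S]^h/((apparent Km)^h + [S]^h) globally, letting h vary between curves. Use steady-state rates after any lag and before 10% depletion. Expect Ki around 0.4 µM, and solve the fitted equations for half the uninhibited rate.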